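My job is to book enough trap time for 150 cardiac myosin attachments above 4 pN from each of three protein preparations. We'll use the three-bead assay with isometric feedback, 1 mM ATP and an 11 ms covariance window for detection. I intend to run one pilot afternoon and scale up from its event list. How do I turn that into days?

The arithmetic assumes that one entry means one physical event. Any detector that momentarily loses its target breaks that assumption, listing pieces as though they were wholes.

Covariance can do this under feedback, jumping briefly while myosin stays bound. My total would be inflated, yet early pieces would read too low in force, having had loaded baselines subtracted. Final pieces might be too short to keep. I could misjudge the high-load yield and fill the quota with truncated lifetimes.

So the pilot list gets repaired first. I'll reunite neighbours whenever the gap is under two windows, 22 ms, and the motor bead's force hasn't returned to baseline. After that I'll remove events below 22 ms, measure forces and count those above 4 pN. Dividing 150 by that count gives the afternoons to book per preparation.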